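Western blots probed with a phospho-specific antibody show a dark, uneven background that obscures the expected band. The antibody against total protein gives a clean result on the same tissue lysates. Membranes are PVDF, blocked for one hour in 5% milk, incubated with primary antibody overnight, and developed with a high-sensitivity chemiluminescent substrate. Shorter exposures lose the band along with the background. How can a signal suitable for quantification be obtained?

Replace the milk with 5% BSA in TBS with 0.1% Tween-20, for both blocking and antibody dilution. Milk contains the phosphoprotein casein, which some phospho-antibodies bind across the whole membrane. Use TBS throughout, and filter the BSA solution.

The next suspect is too much antibody for such a sensitive substrate. Dilute the HRP secondary to 1:50,000 to 1:100,000, or use standard ECL with about 1:5,000 to 1:10,000. Wash four times for five to ten minutes in generous volumes. Patchiness also comes from drying or poor agitation, so wet the PVDF fully in methanol and keep it submerged and rocking overnight at 4°C.

One test on replicate strips will separate these causes: compare milk, BSA at two primary dilutions, and no primary. Background without primary implicates the secondary or substrate. If BSA fails, try a protein-free blocker or nitrocellulose.

If the background clears but the band is faint, load 30 to 50 µg of lysate freshly prepared with phosphatase inhibitors, or immunoprecipitate with the total antibody and blot for the phosphosite. Stimulated and phosphatase-treated samples will confirm the band's identity.

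For quantification, capture unsaturated digital images, run a twofold dilution series to confirm linearity, subtract local background, and normalize to the total target protein on a parallel blot.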